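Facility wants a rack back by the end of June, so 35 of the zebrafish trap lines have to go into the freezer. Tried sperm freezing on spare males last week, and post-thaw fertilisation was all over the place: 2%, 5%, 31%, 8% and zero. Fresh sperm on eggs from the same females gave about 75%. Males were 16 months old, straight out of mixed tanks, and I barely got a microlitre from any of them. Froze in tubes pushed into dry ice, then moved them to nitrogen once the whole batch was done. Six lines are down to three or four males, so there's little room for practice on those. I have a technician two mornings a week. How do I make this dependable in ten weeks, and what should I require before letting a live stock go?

Suspect poor sperm yield and inconsistent cooling first.

1. Now: outcross the six scarce lines and reserve nursery space. Separate your youngest adult males and feed well for three weeks.
2. Weeks 1 to 3: practise ZIRC's protocol on spares, pooling sperm in cold extender. Standardise volumes and tube holders, use powdered dry ice, and time each transfer to nitrogen. Split one pool across vials: variable results implicate freezing or thawing.
3. Weeks 4 to 8: freeze four lines per morning, scarce ones last. If yields stay low, dissect testes from expendable males.
4. Weeks 9 and 10: repeat failures.

Before culling, require two test thaws giving at least 20% fertilisation, healthy confirmed carrier larvae, and eight remaining vials split between two freezers. Keep anything that fails alive.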